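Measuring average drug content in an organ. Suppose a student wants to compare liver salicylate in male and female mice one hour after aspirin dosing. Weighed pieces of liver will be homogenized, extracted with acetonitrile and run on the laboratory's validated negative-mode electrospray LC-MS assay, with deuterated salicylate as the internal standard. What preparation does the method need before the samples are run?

Run the validated assay as written, with its calibrators, blanks and quality controls. Extra tuning matters when salicylate is imaged in mouse liver by negative-mode MALDI with sprayed norharmane. There, 5 mM peracetic acid improves spotted salicylate signal roughly 1.5- to 3-fold, while 1 mM does little and 10 mM removes the gain, so concentrations must be compared in small steps. These extracts are ionized by electrospray and involve no sprayed matrix, so that screen has no role. Convert internal-standard peak area ratios to concentrations and report salicylate per gram of liver.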